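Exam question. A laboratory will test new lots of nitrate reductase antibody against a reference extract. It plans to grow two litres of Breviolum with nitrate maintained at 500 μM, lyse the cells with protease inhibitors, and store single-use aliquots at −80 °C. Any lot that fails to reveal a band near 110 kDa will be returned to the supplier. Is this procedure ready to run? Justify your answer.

Model answer. The reference is assumed to be positive because its source needs the target. Need, however, guarantees only enough protein to do the job, which in an unchanging environment may be less than an assay can see. A control chosen on that basis can fail while every reagent works.

The Breviolum extract is such a control, so good antibody lots are liable to be rejected. In this alga, steady growth on plentiful nitrate yields faint, variable or missing bands, possibly because a very small pool suffices. An empty lane would convict neither the antibody nor the cells.

The extract should be made from induced cells. Transfer exponentially growing cultures to nitrogen-free medium for four days, then supply 500 μM nitrate under roughly 150 μmol photons per square metre per second. Avoid ammonium and darkness, both of which weaken the response. Harvest after three and six hours, lyse promptly, and aliquot whichever extract gives the stronger band with a trusted lot. Test each new lot against this induced extract, with purified plant enzyme in the next lane.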